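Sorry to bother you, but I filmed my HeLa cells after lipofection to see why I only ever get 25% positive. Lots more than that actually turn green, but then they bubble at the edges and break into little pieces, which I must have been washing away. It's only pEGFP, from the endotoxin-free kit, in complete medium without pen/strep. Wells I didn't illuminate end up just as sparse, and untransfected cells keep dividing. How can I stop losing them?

Your movie shows what looks like classic apoptosis, most likely triggered by the transfected DNA, with lipid toxicity possibly contributing. Blocking it can substantially raise both survival and your percentage positive.

1. Add the caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and keep it on until harvest or 48 hours. Also try 10 and 30 µM, since less may suffice. Z-VAD-FMK at 20 to 100 µM is an alternative.
2. Try halving both DNA and lipid, transfect at 70 to 80% confluence, and change the medium after 4 to 6 hours, replacing the inhibitor.
3. Harvest at 24 hours if you can.

Compare inhibitor against matched DMSO, counting attached green cells per field. Include lipid alone and empty vector to distinguish reagent, DNA and GFP toxicity. If you're studying cell death, or rescue is poor, use modified GFP mRNA or lentivirus instead.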